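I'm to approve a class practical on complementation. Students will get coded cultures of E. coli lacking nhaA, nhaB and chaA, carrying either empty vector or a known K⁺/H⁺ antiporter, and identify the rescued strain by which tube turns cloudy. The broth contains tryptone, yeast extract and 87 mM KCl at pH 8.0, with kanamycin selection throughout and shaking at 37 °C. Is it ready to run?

Plasmid loss is the obvious worry, but continuous selection covers that. I'm less comfortable assuming that the visible outcome can arise in only one way. Wherever a substitute process operates, a missing part seems unnecessary. Worms with a weak fertilisation pouch can appear to pass embryos normally until they are immobilised, possibly because crawling helps push the embryos out.

What might be assisting my negative control? The KCl lets this host grow at pH 8.0, probably by way of transporters that weren't deleted. Both tubes will turn cloudy, and students may decide that the antiporter hardly matters. I can't safely fix that with pH 8.5, where real antiporters can fail to rescue.

I'll rewrite the recipe without KCl: 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, brought to pH 8.0 with Tris base only. Students will inoculate at 1% and return at 24 hours. In a rehearsal, I'll require all strains to grow at pH 7.0, and only the rescued one at pH 8.0, including a Na⁺(Li⁺)-only antiporter as a second negative.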